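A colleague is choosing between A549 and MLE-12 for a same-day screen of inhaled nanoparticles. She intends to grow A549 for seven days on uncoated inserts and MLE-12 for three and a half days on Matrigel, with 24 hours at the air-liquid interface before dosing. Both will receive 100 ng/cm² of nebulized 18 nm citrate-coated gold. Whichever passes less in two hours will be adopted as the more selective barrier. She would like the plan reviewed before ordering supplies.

Those protocols leave roughly 70 µm of liquid on MLE-12 and under 10 µm on A549. Expect MLE-12 to win her two-hour test, although both pass about 2% by 24 hours. Its apparent selectivity probably comes from dilution and a longer path to the cells.

She should draw off the liquid from about ten spare inserts per line immediately before dosing. Microlitres per cm², multiplied by ten, gives micrometres, with anything under 10 µm treated as a ceiling. If the depths differ, she should raise some A549 inserts to the MLE-12 depth and compare two-hour passage with ordinary A549. A new lag would justify trying matched depths, while no change would direct attention to the cells, secretions or Matrigel.

Is matching depths certain to make the lines agree? No. It has not been shown to, and slower uptake by MLE-12 could cause the same delay, so she must see whether the gap closes.

She should drop the present selection rule. If resemblance to lung is the priority, she should favor the thinly covered A549, since primary alveolar cells carry about 5–15 µm.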